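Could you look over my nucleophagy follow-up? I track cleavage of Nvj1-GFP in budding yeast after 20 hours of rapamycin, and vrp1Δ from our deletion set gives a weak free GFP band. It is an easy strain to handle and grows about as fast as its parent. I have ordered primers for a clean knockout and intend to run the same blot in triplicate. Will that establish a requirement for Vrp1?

A quick repeat could report dying cells as a nucleophagy defect. Losing Vrp1 severely disrupts actin patches and normally causes temperature sensitivity, so your easy strain may have acquired a suppressor during passage. Expect the clean knockout to be sicker and to tolerate 20 hours of rapamycin poorly. Replicates cannot correct that.

Suppression is only an inference, so spot the parent, the library isolate and new knockouts at 25 °C and 37 °C. If only the new ones fail in the heat, base your design on them. Stain them for death early and late in rapamycin, and keep your original blot if they survive.

Start building an auxin-inducible Vrp1 degron now. Try 250 µM auxin for 90 minutes, verify protein loss, and add 200 ng/mL rapamycin. Include vehicle and an auxin-treated strain without the degron. Depleted cells may also die overnight, so use a wild-type time course to find the earliest measurable cleavage. Compare strains then, with viability counts and a GFP-Atg8 blot to check that general autophagy still works.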